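What does a good-looking control actually vouch for? I've been reading about YAP1, a gene regulator that binds chromatin loosely. During cell lysis and washing it drifts into the soluble fraction, so blots understate its binding. Histones, the standard control, cling tightly and look fine. My takeaway is that material which survives a preparation tells me little about material which didn't.

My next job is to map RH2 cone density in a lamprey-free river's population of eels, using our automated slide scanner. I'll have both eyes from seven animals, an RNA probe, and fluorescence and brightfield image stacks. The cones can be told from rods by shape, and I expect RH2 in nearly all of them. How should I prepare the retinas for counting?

Bright spots would suit the software, but getting them means wholemount hybridization. Those incubations and washes correspond to the fractionation, exposed cones to YAP1, and cleanly labelled survivors to the histones. In damselfish, hybridized retinas can yield low, distorted maps, probably because cells come off. I can only suspect that in eels, but the scanner would faithfully record any bald patch as a natural trough.

YAP1 can be crosslinked in place. My tissue will already be fixed, so I'll bypass the treatment instead. I'll orient both eyes and hybridize one, checking in intact patches everywhere that virtually all cones carry RH2. If so, I'll take densities from brightfield counts at about 200 systematic random sites in the unhybridized partner. Dividing labelled density by that density, region by region, should expose any shortfall that shrinkage hasn't masked.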